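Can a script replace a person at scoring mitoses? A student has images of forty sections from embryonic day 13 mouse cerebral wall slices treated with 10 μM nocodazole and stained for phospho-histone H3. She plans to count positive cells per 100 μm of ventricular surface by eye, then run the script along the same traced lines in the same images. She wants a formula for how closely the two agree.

Density is a count divided by a length. Nocodazole lengthens the apical surface of such slices about 1.2–1.3-fold, lowering density relative to vehicle even with mitotic numbers unchanged. Labs' results vary, so a drug-versus-vehicle comparison requires checking that length yourself.

Here, however, the script's count A and the manual count M share one length, L. Their density ratio is (A/L)/(M/L) = A/M, so any lengthening cancels. Use the raw densities, plot each section's difference against the mean of its two values, and judge the script on that.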